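In healthy young adults prone to rumination (repetitive negative thinking), repeating the Trier Social Stress Test after about six weeks cuts the share whose rumination reliably rises above an early resting baseline from roughly 40% to almost none. That baseline precedes control tasks and real or sham brain stimulation. The test, a mock interview plus mental arithmetic, still raises heart rate, subjective stress and negative affect, so these usual checks cannot confirm that rumination was induced.

About a third of these high ruminators score reliably below that baseline after the second test, but this does not establish reversal or relief. With visits pooled, high ruminators' average score falls before the stressor and climbs back afterwards. Whether this holds for second visits alone isn't established. Lost novelty may weaken the second response, or the early baseline may hide a real rise.

Before concluding that the response failed, split existing data by visit or pilot both visits.

1. Rate rumination after matched 7-minute rests before and after stress, and also immediately before the stressor.

2. Against both baselines, compute each person's reliable change index as (post − pre) / (SD × √(2 × (1 − r))), where SD is the baseline standard deviation and r is the scale's reliability. Keep the denominator constant across visits.

3. For each visit and trait group, count increases above 1.96, decreases below −1.96 and unchanged cases separately. Measurement error alone puts about 2.5% in each tail. Plot raw scores too.

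If only the second visit shows no mean rise and near-chance increases against both baselines, use one exposure and recalculate power. If scores rise only from the immediate baseline, report both results without declaring failure, noting that this rating did not follow rest. If both visits rise similarly, a repeated design that models treatment order is reasonable.

Low ruminators also show fewer reliable increases over the early baseline, from a lower start and without more decreases. The pattern isn't established in patients, at other intervals, with similar speech tasks or without the intervening tasks and stimulation. In those settings, run the check before relying on a second response.

A repeated test remains usable for subjective stress and negative affect, but responses shrink, so counterbalance treatments and model their order. For rumination, prefer parallel groups with one exposure. If you need a crossover, plan for as few as 2–5% of participants rising reliably above the early baseline at the second visit. Prespecify a first-visit comparison, and check both baselines at each visit.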